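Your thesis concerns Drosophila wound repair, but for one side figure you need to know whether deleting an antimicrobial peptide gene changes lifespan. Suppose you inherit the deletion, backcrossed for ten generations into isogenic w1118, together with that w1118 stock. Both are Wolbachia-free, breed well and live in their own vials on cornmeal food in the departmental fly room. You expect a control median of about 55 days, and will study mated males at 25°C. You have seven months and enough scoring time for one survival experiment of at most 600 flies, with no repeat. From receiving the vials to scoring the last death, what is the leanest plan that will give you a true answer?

Ten backcrosses remove most background differences, leaving mainly DNA linked to the deletion, a tolerable limitation for a side figure. Wolbachia is already excluded. Numbers are also manageable: with a standard deviation near twelve days, 200 males per genotype should resolve a difference of four or five days, allowing for some variation between vials.

The weaker point is that the stocks have lived separately. Each can carry its own gut bacteria and persistent viruses, such as Nora virus, which can shorten life without obviously impairing breeding. Neither stock is known to be infected, but an infection in just one would follow genotype through every replicate vial and look like an immune gene affecting ageing. More flies would not expose it, nor would a control median near 55 days exclude it. With no repeat, this risk must be handled beforehand.

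Bleaching embryos removes surface bacteria and most faecally transmitted virus. Leaving the flies germ-free, however, could erase a real effect of the peptide on commensals, while seeding them with stock faeces could restore the virus. A common inoculum of cultured bacteria avoids both problems, and later divergence in flora is then legitimately attributable to genotype.

Time permits this. Expansion, bleaching and two recovery generations take about nine weeks, and the last death should come within another fourteen, leaving over a month spare.

Expand both stocks, bleach their embryos in parallel, and give both the same cultured Acetobacter and Lactobacillus mixture on fresh food. After two generations at matched density, collect synchronous adults, allow two days' mating, and house 200 males per genotype in ten interspersed vials each at 25°C. Transfer and score three times weekly until all die, analysing with vial as a random effect. I am fairly confident this will reveal any substantial effect.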